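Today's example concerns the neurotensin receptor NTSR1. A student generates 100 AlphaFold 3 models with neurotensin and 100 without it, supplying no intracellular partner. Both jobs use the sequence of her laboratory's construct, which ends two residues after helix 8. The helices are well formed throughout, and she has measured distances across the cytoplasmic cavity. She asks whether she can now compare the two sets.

Recall when such an opening can mislead us. If the input includes a long, disordered C-terminal tail, the predictor can insert it into the effector cavity and bias the helices, so we would remove it and predict again. Her sequence, however, stops two residues past helix 8. There is no tail to reach the cavity. She should go ahead with the models she has, plotting both distributions alongside experimental active and inactive structures. As with any prediction, a shift suggests a conformational difference to test at the bench.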